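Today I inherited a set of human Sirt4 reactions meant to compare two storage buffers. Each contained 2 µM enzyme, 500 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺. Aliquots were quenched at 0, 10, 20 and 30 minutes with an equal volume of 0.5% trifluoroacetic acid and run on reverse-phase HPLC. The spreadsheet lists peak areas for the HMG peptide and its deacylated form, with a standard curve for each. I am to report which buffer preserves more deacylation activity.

A rushed answer could come out 2.5-fold too low if I saw "Sirt4" and "HMG" and multiplied everything by 0.4 out of habit. That provisional factor belongs to assays that infer product from nicotinamide release or NAD⁺ consumption. HMG peptide prompts Sirt4 to hydrolyze NAD⁺ without completing deacylation, so only around 40% of such a signal may be product, even after a no-peptide blank is subtracted.

These peak areas, though, belong to the peptides themselves. A turnover that spends NAD⁺ and leaves the HMG group attached adds nothing to the deacylated peak. The ordinary analysis is right, and I will go ahead with it.

1. I will convert each area to a concentration using the matching standard curve, making sure it falls within the calibrated range.
2. I will double those concentrations to account for the acid quench, unless the standards were diluted in the same way.
3. I will subtract the product present at time zero, since the peptide stock may contain a little unmodified material.
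4. I will check that the fall in HMG peptide matches the rise in product, within measurement error. A mismatch would make me inspect integration and recovery.
5. I will plot product against time and fit the linear portion. The product peak is the better one to fit, because a small decline in a large substrate peak is hard to measure precisely.
6. I will divide each slope, in µM per minute, by the 2 µM enzyme concentration, and compare the buffers using those rates and their uncertainties.

My report will give deacylation rates per enzyme at the stated substrate concentrations and say that product was quantified directly by HPLC. There is no coupling factor to apply, and I do not need any nicotinamide measurements to choose the buffer.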